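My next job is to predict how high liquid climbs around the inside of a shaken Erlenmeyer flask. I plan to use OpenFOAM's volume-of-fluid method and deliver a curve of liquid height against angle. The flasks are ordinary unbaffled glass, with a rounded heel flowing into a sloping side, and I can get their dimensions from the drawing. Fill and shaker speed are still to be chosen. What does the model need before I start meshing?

The quick way to draw this is a quarter torus with a cone on top, but that leaves a kink, because the arc ends vertical while the cone leans inward. In OpenFOAM, with 40 mL of water in a 250 mL flask at 250 rpm on a 25 mm orbit, that kink lowers the liquid's crest and tail, by about 15 mm at worst, and adds a false shoulder to the outline. The liquid still sits at about the right angle, so a glance at the animation wouldn't warn me.

I need the arc and cone to meet tangentially, which in that system removes the shoulder and most of the height error. From the drawing I'll take the maximum inner radius R, heel radius r and cone angle α from vertical. I'll sweep the arc through 90° + α, then start the cone at height r(1 + sin α) and radius R − r(1 − cos α).

I can't assume the same 15 mm for whichever fill and speed we pick. Still, our glass is smooth and the change takes minutes, so I'll draw it tangent from the outset.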